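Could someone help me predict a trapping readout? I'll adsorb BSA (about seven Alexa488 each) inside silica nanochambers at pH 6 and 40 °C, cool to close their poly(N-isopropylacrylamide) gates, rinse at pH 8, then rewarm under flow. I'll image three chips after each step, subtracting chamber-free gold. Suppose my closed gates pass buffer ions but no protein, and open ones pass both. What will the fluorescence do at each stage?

Fluorescence should rise on loading, stay high through cooling and the pH 8 rinse, then fall towards background when you rewarm under flow.

At pH 6 and 40 °C, the collapsed polymer leaves the gates open, so BSA enters and adsorbs to silica. Cooling swells the brush and shuts it in. The pH 8 buffer then crosses the gates, making both BSA and silica more negative and favouring desorption. The freed protein cannot leave, and Alexa488 is essentially insensitive to this pH change, so the signal should hold roughly steady. Rewarming lets the protein diffuse out and be swept away, although any firmly bound fraction will leave a residual signal.

Seven dyes do add appreciable negative charge, so your conjugate may load less than unlabelled BSA would. That same charge favours release at pH 8, however, and cannot carry protein through a closed gate. With protein loaded, as your first image will show, labelling affects the starting brightness without changing the sequence. The large drop should come at rewarming.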